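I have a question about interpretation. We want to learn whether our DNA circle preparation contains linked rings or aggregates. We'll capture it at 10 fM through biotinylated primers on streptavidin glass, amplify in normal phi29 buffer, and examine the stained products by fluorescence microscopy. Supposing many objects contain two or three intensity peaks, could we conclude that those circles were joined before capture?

Chance neighbours would be most reviewers' concern, but at 10 fM they will be rare.

The weaker link is reading the number of molecules from an object's outline. One long, flexible chain can settle with several dense regions, and so impersonate a group.

Single circles amplified in normal buffer on streptavidin glass give exactly that: faint, straggling products with multiple peaks. Even a perfectly monomeric preparation would appear to contain clusters, so you would overestimate linkage and might purify it needlessly.

You first need conditions in which a lone circle gives one bright, round spot. Adding 15% PEG 4000 during amplification comes close to that, and works much better than compaction oligonucleotides. Use 15 µl of 50% PEG per 50 µl for two hours at 37 °C, and process a gel-purified monomer alongside. Joined circles might merge into one spot, so single spots won't exclude linkage. Treat multiple peaks as evidence only if, with PEG in both reactions, they are more frequent than in the monomer control.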